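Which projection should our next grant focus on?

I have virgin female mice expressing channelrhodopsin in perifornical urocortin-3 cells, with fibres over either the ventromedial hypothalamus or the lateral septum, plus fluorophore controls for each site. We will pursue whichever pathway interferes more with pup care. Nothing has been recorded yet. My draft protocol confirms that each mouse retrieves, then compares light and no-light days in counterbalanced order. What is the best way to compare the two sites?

**Best answer:** Drop the retrieval check and deliver light during every female's very first meeting with pups, following an ON, OFF, ON schedule at both sites and in all controls.

Virgins acquire parenting through exposure. After a single light-free introduction, their care can persist despite activation of these cells. Your screening gives every mouse that introduction, and counterbalancing alone would give it to half. Both pathways could then look ineffective, leaving your grant to rest on a chance difference.

Habituate to the cable without pups. Run five-minute tests one day apart, recording pups retrieved, latency and nest time with pups. Retain mice that never retrieve, with censored latencies. At each site, test the group-by-session interaction, looking for controls that keep improving and opsin mice that slip in the final session. Day one may show little. To compare pathways, test whether that interaction differs between sites.

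Also inspect the OFF day, because lingering suppression would shrink the final drop. Evidence for the order effect is limited and may not hold for each projection, so pilot both orders if numbers permit.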